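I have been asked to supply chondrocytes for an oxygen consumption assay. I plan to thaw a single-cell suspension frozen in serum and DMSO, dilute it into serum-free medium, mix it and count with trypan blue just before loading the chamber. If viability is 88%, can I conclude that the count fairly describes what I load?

One percentage can mislead when it blends a badly damaged part with a larger healthy one. In cartilage microtissues thawed this way, 88% can conceal a dead surface, presumably killed by the abrupt loss of protein, which persists as glycosaminoglycan-poor seams after fusion.

That requires cells fixed in different positions, with one position mattering especially. Mine are separate and mixed, all meet the same medium, and none will form a joint. Dye counting on a representative sample is the standard measure for such a suspension. I can conclude that about 88% of the loaded cells have intact membranes, so I will dilute as planned and express oxygen consumption per viable cell.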